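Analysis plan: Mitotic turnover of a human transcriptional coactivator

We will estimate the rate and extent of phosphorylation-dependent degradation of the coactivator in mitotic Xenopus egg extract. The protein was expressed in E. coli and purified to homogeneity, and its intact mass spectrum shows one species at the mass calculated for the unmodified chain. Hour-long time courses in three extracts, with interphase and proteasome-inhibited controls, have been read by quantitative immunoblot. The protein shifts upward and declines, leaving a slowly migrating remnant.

A slow remnant can be inflated when substrate is translated in reticulocyte lysate, whose kinases may phosphorylate it in advance and hasten its escape into a hyperphosphorylated form. Our substrate never met lysate, and its mass shows that it starts without phosphates. A phosphatase pretreatment would have nothing to remove, so we will analyze the existing time courses as they are.

For each lane, we will subtract background and add together all forms of the coactivator, using exposures within the linear range. The fraction remaining will be that total divided by the total at time zero. We will fit each extract separately to an exponential decay with a plateau, and report the rate constant and final level for each, together with their means and ranges.

Loss will be attributed to mitotic proteasomal degradation if it is suppressed in both the interphase and proteasome-inhibited controls. The remnant will be reported as protein that survived an hour in extract, with its shift attributed to modification acquired there. We will make no claim that the same fraction survives in cells.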